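In flowering plants, a real regulatory upstream ORF (uORF) can appear fused to the main ORF in about a quarter of homologous transcript records, with fused protein records across distant species. Rejecting every widely fused candidate as a misannotated protein fragment can therefore discard a regulator. Your best bet is to filter on the fraction fused.

The likely reason for these fusions is alternative splicing, although faulty transcript models or chance matches could contribute. Suspected protein fragments can also score about a quarter, so the fraction alone cannot settle whether such a candidate is a regulator.

This procedure is workable and retains known plant families of cis-acting, sequence-dependent regulatory uORFs, though it is not shown to beat other filters.

1. Search green-plant RefSeq transcripts with the uORF using tBLASTx, allowing E-values up to 2000. Keep transcripts whose largest ORF also matches your main ORF in frame, with an E-value below 0.1.
2. Count uORF matches inside that largest ORF, in any frame, as fused, and the rest as separate.
3. Calculate fused / (fused + separate), requiring at least ten transcripts. Set aside ratios of 0.3 or more.
4. Require peptide conservation in at least three taxonomic orders. Using one sequence per flowering-plant order, require a median pairwise Ka/Ks below 0.5 and significantly below a simulated null (q < 0.05).
5. Inspect protein databases and splice variants, because apparent fragments can pass. Tolerate fusions in a few species, and flag widespread ones.

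The high ratio in a real regulator is known from one family, the S-adenosylmethionine decarboxylase uORF, and reflects database records rather than transcript abundance. Confirm that the cutoff keeps known regulators before relying on it for other organisms, database releases, non-AUG starts or uORFs overlapping the main ORF. Omitting widely fused candidates remains reasonable for a conservative catalogue.

A candidate that is widely fused or just below the cutoff is worth testing. The first thing to try is a reporter comparing the native leader with one whose conserved region is frameshifted, restoring the frame before the stop codon.

Normalize activity to a co-transfected control, then divide by normalized reporter mRNA. Higher translation in the mutant indicates sequence-dependent repression. A negative result leaves regulation under other conditions open.

By default, keep conserved flowering-plant candidates scoring below 0.3, and treat widely fused or borderline ones as unresolved.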